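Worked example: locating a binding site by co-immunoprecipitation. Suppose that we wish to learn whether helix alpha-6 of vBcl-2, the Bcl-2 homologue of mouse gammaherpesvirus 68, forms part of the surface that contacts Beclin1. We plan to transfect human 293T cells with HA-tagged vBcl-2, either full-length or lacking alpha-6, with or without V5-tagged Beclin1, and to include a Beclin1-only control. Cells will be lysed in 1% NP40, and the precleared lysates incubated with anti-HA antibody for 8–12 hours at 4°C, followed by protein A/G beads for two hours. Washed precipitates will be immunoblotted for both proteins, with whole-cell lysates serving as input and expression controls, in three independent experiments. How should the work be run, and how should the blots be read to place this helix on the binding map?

This deletion alone cannot place alpha-6 on the binding surface. It will probably abolish Beclin1 binding whether or not the helix touches Beclin1, so the experiment should be run with surface point mutants as well.

The reason lies in the Bcl-2 fold. Alpha-6 pairs with alpha-5 in a central hairpin around which the other helices pack. Removing it is likely to disrupt the whole domain, including the groove that receives the BH3 helix of Beclin1. Trimming a terminal helix might be tolerated, but removing part of the core rarely is. A normal input band would not settle the matter, because misfolded protein can still be expressed, extracted and precipitated through its tag.

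Keep the planned protocol, but add single substitutions at outward-facing alpha-6 residues, with a known groove mutant as a nonbinding control. Check folding independently, for example by comparing the circular dichroism spectra and melting curves of purified proteins.

On the blots, first confirm that full-length vBcl-2 recovers Beclin1, that the Beclin1-only lane is clean and that inputs are comparable. Then normalize recovered Beclin1 to precipitated HA protein in each experiment. Reduced binding by a well-folded point mutant would support a contact at that position, whereas normal binding across the substitutions would argue against the helix contributing. Specific binding by the deletion would show that alpha-6 is dispensable, but an empty deletion lane leaves its place on the map undecided.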